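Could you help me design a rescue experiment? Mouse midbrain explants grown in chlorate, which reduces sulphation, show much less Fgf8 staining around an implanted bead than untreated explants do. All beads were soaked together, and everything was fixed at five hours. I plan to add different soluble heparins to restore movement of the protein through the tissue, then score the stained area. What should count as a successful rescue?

Measure the Fgf8 remaining on the beads before defining rescue. Use a thin band just inside the outer edge, reimaging all groups at one shorter exposure if it saturates. Altered tissue can deplete its source, so your faint staining might follow perfectly good early movement. A heparin could also change your score simply by changing what stays on the bead.

Run untreated, chlorate and rescue groups side by side, fixing at one, two and five hours. Record bead signal and tissue intensity in 10 µm rings out to 200 µm. Correct both with blank beads, and scale to the earliest controls' mean innermost ring. Test bead signal across group and time, inspecting the confidence intervals.

Count it as tissue rescue when chlorate changes the profile's area or slope, and heparin restores it, at times when bead signals still match. Report later depletion separately, without dividing it out, because the tissue contains protein released earlier. Depletion is known from limited work on heparan sulphate removal, so this time course must establish whether chlorate causes it too.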